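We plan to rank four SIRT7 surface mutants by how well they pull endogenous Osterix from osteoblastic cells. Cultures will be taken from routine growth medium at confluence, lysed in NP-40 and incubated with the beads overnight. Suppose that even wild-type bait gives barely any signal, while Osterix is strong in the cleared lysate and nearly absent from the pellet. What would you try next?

Best answer: Most people would reach for a harsher nuclear extraction, but with almost no Osterix in the pellet there is nothing more to release.

Think instead about whether the protein you have extracted is in a state to bind. Your bait is a catalyst whose native counterparts have had access to the prey right up to harvest. Catalysts commonly bind the starting material better than the finished product, and a blot for total protein counts the two together.

In your cultures, sirtuins have probably stripped Osterix of the acyl groups that help SIRT7 hold it. All five baits would then sit near background. You could end up ranking noise, or discarding a perfectly good wild-type preparation.

The next thing to change is the last day of culture. Inhibit deacylation with 10 mM nicotinamide for 24 hours, and carry matched dishes with vehicle alone. You will need new cells, because adding inhibitor to the old extract cannot reattach anything. For each condition, mix about 500 µg of lysate with 30 µg of wild-type bait overnight at 4°C, omit NAD⁺, and wash five times. Include tag-only beads, and correct for each lysate's input in case Osterix levels shift.

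Expect better capture, though it may be modest. If wild type now stands far enough above background to reveal a loss, compare all the mutants on aliquots of one nicotinamide-pretreated lysate.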